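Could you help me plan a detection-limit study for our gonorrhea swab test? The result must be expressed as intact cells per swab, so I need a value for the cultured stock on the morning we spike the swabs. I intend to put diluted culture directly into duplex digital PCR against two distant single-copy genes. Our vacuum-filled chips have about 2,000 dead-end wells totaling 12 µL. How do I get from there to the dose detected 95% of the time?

Your detection limit depends on the stock count, and that count depends on getting the gonococci into wells before they meet PCR reagents. These reagents can lyse them. In a premix, the released genes can separate, so you undercount the stock, spike more cells than you think, and make the test look too sensitive. Speed only reduces the exposure. Lysis within a well keeps both genes together.

1. Confirm that your chip accepts two additions without washout.
2. Make 8 µL of cell-free mix containing primers, probes and 5 µL of 2x master mix.
3. Dilute the stock in fresh Graver-Wade medium to roughly 100 cells per µL.
4. Load 2.5 µL of this suspension alone, leaving the wells partly empty.
5. Load the mix, then immediately add oil. Hold at 95°C for 10 minutes and cycle.
6. Find the fractions of wells negative for gene A (qA), gene B (qB) and both (q0). Calculate cells per well as ln[q0/(qA × qB)]. Multiply by the well count and dilution factor, then divide by the suspension volume in those wells.
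7. Spin some culture at 1,000 × g for 15 minutes and assay the supernatant at the same dilution. Expect few doubles and about as many singles as in the suspension. Some free DNA is normal, but extra singles in the suspension suggest handling damage.
8. Use the stock value to spike replicate swabs at doses spanning the expected limit, with blanks. Fit detection against log dose by probit regression, and report the 95% point with its confidence interval.

Before the study, check a dilution series against plate counts and include a premixed aliquot. The numerical benefit over very fast premixing has not been established, and long DNA fragments carrying both genes can pass for cells, so measure the net bias with your own reagents.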